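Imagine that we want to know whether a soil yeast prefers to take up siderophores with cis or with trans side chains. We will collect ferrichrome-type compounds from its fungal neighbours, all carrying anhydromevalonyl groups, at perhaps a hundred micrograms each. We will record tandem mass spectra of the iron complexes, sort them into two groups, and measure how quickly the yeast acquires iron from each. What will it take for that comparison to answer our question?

Cis and trans siderophores of this kind can break apart differently when they are free of iron. Protonated desferrirubin, which is trans, loses an internal hydroxyornithine yet holds on to all three acyl groups. Its cis isomer, desferrirhodin, mainly loses the acyl groups themselves. With iron bound, that distinction seems to vanish. So our proposed sorting could scramble the groups and hide a real preference.

We therefore set some complex aside for uptake and free the ligand from a small portion, watching recovery because we have no dependable figure for it. Add 8-hydroxyquinoline to the aqueous solution, hold it at 60 °C for 30 minutes, extract five times into chloroform, and take the water phase through C18 HPLC.

Are we sure of the family? Ester-linked siderophores might lose the same residue. If necessary, leave an aliquot at pH 12 for one hour at room temperature and overnight at 4 °C. A compound that survives is unlikely to be ester-linked.

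Now select [M+H]⁺ in a 1.5 m/z window, with resolving power at 100,000. Average ion-trap collision-induced dissociation at 35% relative energy with HCD spectra spanning 5–75%. Do exactly the same for desferrirubin and desferrirhodin.

Read downward from the precursor. A strong peak 130.074 Da below it indicates trans. Mind the decimals, because 130.063 means an acyl group and water. A fairly bare spectrum with steps of 112.052, and little at 130.074, suggests cis. You need both features, since trans compounds give those steps as well.

How far can we trust this? It holds for that pair and for trans epichloënin A on one instrument. Other cis compounds and mixed chains remain open questions, and no match proves all three chains alike.

So, provided the standards look clearly different, we compare uptake among the clear matches and call their grouping provisional. Everything else stays out of the comparison until we have enough for NMR.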